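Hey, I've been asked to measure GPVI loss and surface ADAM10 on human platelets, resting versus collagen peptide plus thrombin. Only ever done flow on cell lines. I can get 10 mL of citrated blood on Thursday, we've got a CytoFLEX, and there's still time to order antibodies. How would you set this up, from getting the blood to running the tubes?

I'd use washed platelets, since thrombin clots plasma and shedding needs calcium. Order GPVI-PE (HY101), ADAM10-APC (SHM14), CD41-FITC, CD62P-BV421, matching isotypes and annexin V-BV421. Check that your peptide is crosslinked CRP-XL.

- Use a donor off aspirin for ten days, discard the first 2 mL, and start within an hour, at room temperature.
- Spin at 200 g for 15 minutes without braking. Take the upper plasma, add 10% ACD and 1 µM PGE1, and pellet at 800 g for ten minutes.
- Wash once with inhibitors, resuspend in plain HEPES Tyrode's at 100 million/mL, and rest for 30 minutes.
- Add 2 mM calcium, then buffer or 5 µg/mL CRP-XL plus 0.5 U/mL thrombin. Incubate unstirred at 37°C for 15 and 60 minutes.
- Include 2 mM NEM as a positive shedding control, and a stimulated tube pretreated with 10 µM GI254023X to confirm ADAM10 dependence.
- Stain 10 µL in 50 µL for 20 minutes, then fix in 500 µL of 1% formaldehyde. Run unfixed duplicates in 2 mM calcium with annexin V replacing CD62P.

Use log scatter, trigger on CD41, and collect 10,000 single platelets on slow, since cell line thresholds will miss them. Compare medians, gating out aggregates and small fragments, which distort apparent GPVI loss.

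Your stimulus exposes phosphatidylserine, which probably hides the epitope of ADAM10 clone 11G2 on apoptotic T cells, so don't substitute that clone. Whether platelets or SHM14 are affected is uncertain. If ADAM10 falls on annexin V positive platelets, confirm by surface biotinylation and blotting before calling it loss.

Resting platelets should be mostly CD62P negative. If washing activates them, use diluted platelet-rich plasma with 2.5 mM GPRP to prevent clotting, so order that too.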